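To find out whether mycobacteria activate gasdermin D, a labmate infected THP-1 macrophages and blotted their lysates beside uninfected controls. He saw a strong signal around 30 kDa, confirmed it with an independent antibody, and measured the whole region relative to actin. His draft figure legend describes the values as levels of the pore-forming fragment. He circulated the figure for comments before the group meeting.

The legend claims more than this blot can show. That region can hold two gasdermin D bands after mycobacterial infection, and independent antibodies can bind both. Only one, apparently the upper, runs with the pore-forming fragment. Were they equally intense, half of his measured signal would belong to a fragment of unknown function.

What he lacks is a lane showing where the right fragment runs. He should prime differentiated THP-1 cells for four hours with 100 ng/mL LPS, add 20 µM nigericin for 30 minutes, and load the lysate next to his samples. Using 20 µg per lane on a well-run 12% Bis-Tris gel, briefly exposed, should reveal a doublet if one exists. He should then redo the densitometry on the aligned band alone and mark any other as unassigned. The pattern rests on little evidence, so he must check alignment instead of simply picking the top band.

If he finds one crisp, aligned band, his original approach stands as a measure of cleavage. Pore formation would still need a functional test.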